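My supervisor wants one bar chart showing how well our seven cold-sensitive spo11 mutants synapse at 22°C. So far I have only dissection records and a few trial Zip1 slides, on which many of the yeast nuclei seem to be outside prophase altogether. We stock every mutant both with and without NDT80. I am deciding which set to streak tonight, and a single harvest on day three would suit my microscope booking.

That late harvest would require the deletion set, and I would end up charting who benefits from waiting. Long arrest can turn scant synapsis into widespread synapsis for one allele yet do almost nothing for the next, so my bars could swap places.

I will streak the NDT80 set, sample around 24 hours to find each strain's prophase peak, and harvest there. Red1 staining will identify the right nuclei. I will count at least 100 per strain and plot the proportion carrying two or more Zip1 lines. The booking will have to move.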